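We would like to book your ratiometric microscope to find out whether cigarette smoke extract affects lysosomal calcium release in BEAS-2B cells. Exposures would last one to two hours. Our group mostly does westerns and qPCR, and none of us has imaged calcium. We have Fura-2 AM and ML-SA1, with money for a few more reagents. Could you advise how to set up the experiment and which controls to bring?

Start with a half-day pilot on untreated cells to find a submaximal ML-SA1 dose, then compare smoke extract with sham medium on three separate days. Seed onto coated glass that fits the chamber, aiming for 70% confluence, with three coverslips per condition and some spares.

Prepare extract within 30 minutes of use, standardise it by absorbance at 320 nm, and try 2.5% and 5% after checking viability. Stagger exposures so that each coverslip gets the same duration. During the last 45 minutes, load 2 µM Fura-2 AM with 0.02% Pluronic F-127 for 30 minutes, then wash and allow 15 minutes more, keeping extract present until imaging.

Record 340/380 ratios every two seconds. Take a baseline in HEPES-buffered saline, switch to calcium-free saline with 0.5 mM EGTA for one minute, and add ML-SA1 (start the pilot at 20 µM). Finish with 5 µM ionomycin in calcium-containing saline as a positive control.

Besides Pluronic, EGTA and ionomycin, buy ML-SI3 (10 µM, or up to 50 µM if block is incomplete) to confirm TRPML involvement and thapsigargin (1 µM) to test the ER contribution. Run GPN (200 µM) on separate coverslips to estimate store content. Smoke oxidants may make TRPML1, the channel ML-SA1 targets, open more readily, raising that peak while partly draining the store and lowering the GPN response. GPN is also a useful, though less specific, fallback if ML-SA1 responses are tiny. Please also bring a DMSO control and extract-treated cells without dye, because smoke extract fluoresces under UV and can distort the ratio.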